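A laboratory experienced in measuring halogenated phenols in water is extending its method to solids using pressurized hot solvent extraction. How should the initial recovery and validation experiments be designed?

Start with spiked recovery experiments that isolate each new step, then confirm extraction efficiency on field-contaminated material, since fresh spikes extract more easily than aged residues. In triplicate, spike solvent before cleanup, clean sand before extraction, and a representative low-background solid both before and after preparation. Include unspiked controls. This separates workup losses, extraction losses and matrix effects.

Try 2 to 5 g of solid mixed with diatomaceous earth, using 1:1 acetone and hexane at 100 °C and 1500 psi for two or three five-minute cycles. Add labeled surrogates beforehand. Compare 80, 100 and 120 °C, and try methanol or mild acidification if recovery is low. Avoid evaporating to dryness, which loses lighter phenols. Exchanging into methanol and diluting with acidified water lets you reuse an existing SPE cleanup.

Check extracted spikes against solvent standards for new or larger peaks. If you measure 6'-OH-BDE 100, this extraction promotes conversion of both native and labeled forms to an isomer eluting slightly earlier on reversed-phase LC, so sum parent and product in each channel before taking the ratio.

Validate at three levels with five replicates each, repeated over three days, and include an organic-rich solid. Aim for 70 to 120% recovery and an RSD within 20%. Estimate detection limits from at least seven low spikes and seven blanks, and check cell carryover after high samples.

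Finally, re-extract a field sample, adding cycles if this yields over 5 to 10% more. Confirm trueness with a certified reference material or, failing that, a Soxhlet comparison.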